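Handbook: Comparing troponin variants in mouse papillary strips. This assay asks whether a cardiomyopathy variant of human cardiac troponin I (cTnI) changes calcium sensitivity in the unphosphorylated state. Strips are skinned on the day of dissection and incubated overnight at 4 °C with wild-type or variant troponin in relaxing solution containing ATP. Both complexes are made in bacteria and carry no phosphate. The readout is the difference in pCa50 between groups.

Protein that enters unphosphorylated may not stay that way. Kinases left in fresh muscle probably modify it overnight, and unreplaced mouse cTnI keeps its own phosphate. An apparent variant effect could therefore reflect phosphorylation. Make dephosphorylation the last treatment before measuring.

1. Finish the exchange and mount the strip. Phosphate removed earlier could return overnight, while kinase inhibitors would leave native phosphate in place.

2. Clear ATP with three washes in rigor buffer (25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT). This deprives kinases of their phosphate donor.

3. Wash three times in that buffer made with 1 mM MnCl₂ and without EGTA. The phosphatase requires manganese, which EGTA would capture.

4. Incubate for one hour at room temperature in the manganese buffer with 3,000 units/mL lambda phosphatase. This treats native and recombinant cTnI together.

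5. Give three ten-minute washes in relaxing solution, set sarcomere length and record promptly, because ATP is now available again.

6. Run Phos-tag Westerns of fresh, exchanged and treated strips, including treated strips held for the duration of the assay. From the bands bearing zero, one and two phosphates, calculate (1P + 2 × 2P)/(0P + 1P + 2P). Aim below 0.1 mol Pi/mol in both groups. Include mouse and human standards, since bands from different species can overlap.

7. Measure replacement separately, for example with tagged troponin T, because unequal incorporation also distorts the comparison.

The supporting evidence is limited and comes from rats, so check your mouse blots and omit treatment if exchanged strips are already low. Omit it also if you need native phosphorylation of myosin-binding protein C, troponin T or the regulatory light chain, which all lose phosphate too.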